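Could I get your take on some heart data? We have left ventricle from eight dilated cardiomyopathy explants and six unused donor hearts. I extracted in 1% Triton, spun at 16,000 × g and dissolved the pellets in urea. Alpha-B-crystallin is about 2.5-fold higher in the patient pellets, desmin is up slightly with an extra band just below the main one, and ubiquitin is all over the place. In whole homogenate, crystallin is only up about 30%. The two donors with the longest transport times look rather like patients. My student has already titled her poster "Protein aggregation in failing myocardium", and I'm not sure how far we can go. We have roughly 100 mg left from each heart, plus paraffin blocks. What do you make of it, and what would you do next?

I think you have a shift of alpha-B-crystallin into the Triton-insoluble fraction, but you can't yet call it aggregation. That pellet is mostly myofibrils and cytoskeleton, including normal desmin, and crystallin moves onto these during ischemia. Your two slow donors suggest that handling contributes, although chronic stress and true aggregates could too. I'd retitle the poster "Increased detergent-insoluble alpha-B-crystallin in dilated cardiomyopathy".

First, plot pellet crystallin and the lower desmin band against time to freezing for all fourteen hearts, noting cardioplegia and any assist devices. That band could be a calpain fragment, produced by disease or delay, and antibodies to opposite ends of desmin would help confirm cleavage. I'd draw no conclusions from the ubiquitin yet.

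Next, use the blocks, since that costs no frozen tissue. Stain for crystallin, desmin and p62 or ubiquitin, with alpha-actinin to mark Z-discs, and score them blind. Striated crystallin favors stress-induced binding, whereas irregular, p62-positive deposits in patients but not the slow donors support aggregation. Include unstained and no-primary sections, because lipofuscin makes convincing false puncta.

Then fractionate about 25 mg per heart, with protease inhibitors, EDTA and 10 to 20 mM fresh N-ethylmaleimide to preserve ubiquitin conjugates. Follow Triton with 0.6 M KCl to remove much of the myosin. Crystallin released by salt favors myofibril binding. Retention is less decisive, since normal desmin and actin stay behind too, so judge aggregation from a harsher pellet. Try washing half the remainder twice in cold 0.5% sarkosyl (130,000 × g, 45 minutes), adjusting first on pilot tissue until actin and normal desmin clear but a known aggregate remains. This may be difficult in heart. Dissolve both pellets in urea. Blot the input and every fraction, normalize to total protein stain, and report the percentage in each.

If you find deposits, a filter trap for SDS-resistant material would strengthen the case. If you see only striations, report redistribution and keep the remaining tissue.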